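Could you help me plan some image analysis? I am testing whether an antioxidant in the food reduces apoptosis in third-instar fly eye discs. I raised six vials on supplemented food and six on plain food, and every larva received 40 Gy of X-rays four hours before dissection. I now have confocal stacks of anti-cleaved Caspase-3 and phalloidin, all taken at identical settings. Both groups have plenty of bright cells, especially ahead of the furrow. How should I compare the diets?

Your existing stain suits this experiment. I would hesitate if you were measuring everyday apoptosis in untreated discs, because Caspase-3 can leave those almost empty even when an induced control is bright. You would then need to try anti-cleaved Dcp-1 on your own normal discs, as it shows extra cells in some hands and hardly any in others. But all your larvae received 40 Gy, and the antibody reports that kind of heavy, induced death well.

I would proceed in the ordinary way. Have someone mask the diet labels, then project each stack by maximum intensity. Find the furrow from the phalloidin and trace the eye field ahead of it. Pick a threshold that captures the bright cells and use it throughout. Each disc's score is its Caspase-3-positive area divided by its traced area.

Average the scores within each vial, since food was assigned by vial, and compare the two sets of six means. Give the difference with a confidence interval, and describe it as the effect of diet on labeling four hours after irradiation.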